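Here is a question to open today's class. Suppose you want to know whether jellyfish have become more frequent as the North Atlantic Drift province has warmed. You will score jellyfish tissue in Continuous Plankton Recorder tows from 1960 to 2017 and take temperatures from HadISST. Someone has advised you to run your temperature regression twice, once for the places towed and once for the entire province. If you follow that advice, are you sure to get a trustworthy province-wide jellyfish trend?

No. The advice tells you whether your samples warmed like their province, whatever the cause of any difference. It does not correct the jellyfish trend.

You still need it, because in this province and period the towed locations do not follow the regional temperature trend. In the open North Atlantic, sampled water can stay flat or cool while the province warms, even after adjustment for latitude and month. The gap can match or exceed the whole warming signal, about 0.01–0.02°C per year. Lay your jellyfish curve over the regional temperature curve and you risk explaining it with warming those samples never showed.

So build two datasets from the monthly 1° HadISST grid. The first holds the cell-months matching your tows. The second holds every cell-month in the province over the same years. If you add other provinces, skip those that are largely ice-covered or extend far beyond the survey.

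Next, fit this model separately to each dataset:

temperature = month effect + a × (latitude − mean latitude) + b × (year − start year) + Normal error

Then put the two values of b side by side, with their 95% intervals. That comparison is the one that matters. A constant temperature offset leaves a trend unchanged, and matching seasonal cycles or latitude gradients do not guarantee matching year slopes.

Why should the slopes part company? Differences between places and seasons dwarf decades of warming, and regression adjusts only for the terms you include. Routes drifting into colder longitudes are one possible explanation, and uneven coverage of warm and cool decades is another.

Where slopes agree, you use the regional warming rate. Here you should expect them to differ. That does not necessarily make your jellyfish trend biased, but it changes what you claim. Present both temperature slopes, and report the change in jellyfish frequency as a trend in the towed samples, without extending it to the province.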